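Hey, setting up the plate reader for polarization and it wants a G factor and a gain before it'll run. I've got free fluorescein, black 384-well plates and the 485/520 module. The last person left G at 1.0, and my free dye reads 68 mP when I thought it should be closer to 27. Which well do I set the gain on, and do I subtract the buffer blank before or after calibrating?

Set the gain on a free fluorescein well, and subtract the buffer blank before calibrating, separately from the parallel and perpendicular intensities. Your 68 mP is plausible for an uncalibrated reader, and probably just means the two channels differ in sensitivity.

Make 10 nM fluorescein in buffer at pH 7.5 to 8, without protein or glycerol. Fill three or four wells with dye and the same number with buffer, using your assay volume, typically 30 to 50 µL in a standard 384-well plate. Spin out bubbles, let the plate reach room temperature and optimize the focal height. Aim for about half of the detector's maximum, with the dye at least ten times the blank. If your assay wells will be brighter, check that the brightest stays on scale, since binding also raises the parallel signal.

Read with G at 1.0, subtract the blanks, and calculate G as parallel divided by perpendicular, multiplied by 0.947 for a 27 mP target. If your 68 mP holds after blanking, G comes to about 1.09. Some software applies G to the other channel, so if the reading goes up, use the reciprocal, 0.92. If your reader instead asks for a target mP during gain adjustment, enter 27 on the dye well and let it balance the channels, with no extra correction afterward.

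Reread to confirm that you get about 27 mP, with replicates within roughly 5 mP. As a quick check, try 100 nM dye alongside 10 nM at a gain that keeps both on scale. If only the dilute wells read high, background is contributing, so recheck the blanks or calibrate with more dye. If both are equally high, G will correct it.

Save the gain and G together, and recalibrate whenever you change the gain or module. Your actual tracer may read above 27 mP even when unbound because it is larger, so keep fluorescein as the standard.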